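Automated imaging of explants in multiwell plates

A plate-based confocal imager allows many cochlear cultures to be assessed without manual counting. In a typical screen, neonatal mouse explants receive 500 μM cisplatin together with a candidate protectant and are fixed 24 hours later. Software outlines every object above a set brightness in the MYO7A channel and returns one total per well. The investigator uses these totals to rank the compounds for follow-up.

A brightness threshold measures survival only while surviving cells stay bright. This exposure can reduce MYO7A almost to background yet leave nearly all hair cells standing, most likely through inhibition of translation. The software then reports devastation, and any compound that merely maintains staining ranks as a protectant.

Build the segmentation on anatomy. Include phalloidin and a DNA stain, and acquire optical sections through the full epithelium. Have the program locate bundles or cuticular plates, retaining those with an intact nucleus below them in the hair cell layer. Report these objects per 100 μm of a consistent cochlear region. Measure MYO7A within them afterward, without using it as a filter. Validate the pipeline by eye and on untreated wells, where both counts should agree.

Include a condition near 100 μM, which causes real loss, since 500 μM may leave little hair cell death to prevent. Finally, fix a duplicate plate 24 hours after washout. Staining should recover almost fully even without a protectant, so an apparent hit may lose its whole advantage.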